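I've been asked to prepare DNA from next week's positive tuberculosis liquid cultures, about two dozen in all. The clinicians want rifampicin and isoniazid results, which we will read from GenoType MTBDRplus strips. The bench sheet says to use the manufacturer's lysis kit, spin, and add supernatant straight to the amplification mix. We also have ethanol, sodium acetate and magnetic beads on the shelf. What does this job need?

I would add ethanol precipitation and bead clean-up if these GenoLyse lysates were going into Illumina DNA Prep. That is the route by which they map about as well as CTAB extracts, and I would want to compare mapping and depth on our own cultures first. But my readout is a hybridisation strip. It needs only a PCR template, which is what the kit is designed to supply, and no library will be made. Extra purification would just add handling. I'll follow the bench sheet and use the supernatant directly, with the usual controls.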